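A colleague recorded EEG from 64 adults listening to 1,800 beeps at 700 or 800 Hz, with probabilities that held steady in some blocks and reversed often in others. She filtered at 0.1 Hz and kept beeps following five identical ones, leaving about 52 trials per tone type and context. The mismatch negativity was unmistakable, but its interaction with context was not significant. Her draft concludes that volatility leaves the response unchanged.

That conclusion is premature. The interaction is smaller than the overall mismatch and has about twice its error, so 52 lightly filtered trials per cell can miss it. She should keep her preprocessing and require only two identical predecessors in both contexts, taking pitch changes as deviants and each run's third beep as the standard. Expect roughly twice the trials and 30% less measurement error. She should report both estimates with confidence intervals, marking the reanalysis as post hoc. A similar but less precise estimate under five would suggest low power.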